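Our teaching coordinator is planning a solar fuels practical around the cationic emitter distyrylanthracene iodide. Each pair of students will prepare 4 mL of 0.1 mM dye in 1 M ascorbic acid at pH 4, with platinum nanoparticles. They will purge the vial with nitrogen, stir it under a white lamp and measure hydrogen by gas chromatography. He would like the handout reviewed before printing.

As written, the class will detect no hydrogen. This dye is catalytic as aggregates, and at 0.1 mM it remains dissolved even in such strong ascorbic acid. Have students include 100 µL of 1 M sodium iodide in their 4 mL, giving 25 mM, and mix promptly. A much brighter glow under ultraviolet light will show them that it has assembled. Technicians should not anneal the mixtures beforehand, since heating to 95 °C with overnight cooling lowers output about tenfold. Print the handout once the iodide step is in it.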